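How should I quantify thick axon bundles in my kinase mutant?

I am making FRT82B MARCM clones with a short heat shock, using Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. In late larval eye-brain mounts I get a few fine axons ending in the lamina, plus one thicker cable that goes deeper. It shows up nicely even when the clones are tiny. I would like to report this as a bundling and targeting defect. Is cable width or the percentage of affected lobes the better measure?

That cable is probably Bolwig's nerve, which stays GFP-positive in this setup despite Tub-Gal80. Either measure would turn normal anatomy into a phenotype. Trace it backward. If it continues across the disc toward the mouth hooks without joining any cell bodies there, exclude it. Then compare mutant and wild-type clones using only axons that arise from green disc cells. Published support is slim, so look for yourself: skip the heat shock on some full-genotype larvae, and you should still see that one cable.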